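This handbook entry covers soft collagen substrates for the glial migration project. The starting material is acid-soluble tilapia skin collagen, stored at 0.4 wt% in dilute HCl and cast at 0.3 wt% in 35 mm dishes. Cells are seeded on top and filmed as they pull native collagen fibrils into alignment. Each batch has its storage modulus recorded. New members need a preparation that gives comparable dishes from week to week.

Neutralization is a problem when the goal is a clear gel whose stiffness comes from chemical crosslinks. In that case, one omits the buffer and uses 22–100 mM EDC at an NHS:EDC ratio of 0.1, which suppresses fibrils. This project watches cells move native fibrils, so ordinary neutralization is the right preparation.

1. Chill the collagen, 10× PBS, sterile water, 0.1 M NaOH and tubes on ice. Cold slows assembly and gives you time to mix.
2. For 10 mL, combine 7.5 mL of collagen with 1 mL of 10× PBS. This provides physiological salt at the final volume.
3. Add NaOH in small portions until the pH is 7.2–7.4, then bring the volume to 10 mL with water. Neutral pH allows fibrils to form. Record the amount of base for the next batch.
4. Mix gently and spin briefly at 4 °C. Bubbles interfere with both imaging and rheometry.
5. Promptly dispense 2 mL per dish. Pipetting after assembly has begun damages the network.
6. Leave the dishes level and humidified at the supplier's recommended gelation temperature until set. Use the same time and temperature for every batch, because both affect the network. Fish collagen generally tolerates less heat than mammalian collagen.
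7. Cover the gels with culture medium and let them equilibrate before seeding. This prevents drying and settles the pH.
8. Inspect a spare gel by confocal reflectance. Look for an evenly distributed network. Some cloudiness is normal because fibrils scatter light.
9. Measure another spare by parallel-plate rheometry at the culture temperature. Confirm that the storage modulus stays above the loss modulus, and log it with the collagen lot. If it differs markedly from earlier batches, check pH, concentration and setting temperature before using the dishes.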